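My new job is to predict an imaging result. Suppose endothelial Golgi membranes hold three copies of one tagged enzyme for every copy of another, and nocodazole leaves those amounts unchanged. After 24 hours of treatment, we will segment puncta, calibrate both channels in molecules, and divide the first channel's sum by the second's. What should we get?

Measuring dispersed particles makes me wonder what each contains. Yeast that fail to separate pass through a cytometer as one event, making each "cell" look too bright. Golgi mini-stacks can also travel in company: with half the puncta paired, copies per stack come out 1.5 times too high. Not every laboratory finds this, so a per-stack figure would need a check of object lengths.

For that inflation to arise, though, an object count must stand in for a stack count. My calculation contains neither. Both sums are the same however the membranes are grouped. I expect three to one, and will subtract background and take the ratio as planned.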